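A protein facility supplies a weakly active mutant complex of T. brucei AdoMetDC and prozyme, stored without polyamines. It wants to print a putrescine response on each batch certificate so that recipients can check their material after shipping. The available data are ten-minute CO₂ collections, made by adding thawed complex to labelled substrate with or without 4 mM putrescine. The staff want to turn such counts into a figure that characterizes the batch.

Trapped CO₂ is the integral of the rate, so counts reflect average activity during collection. Putrescine activation of this enzyme appears gradual even at millimolar concentrations. Suppose that, after contact time t, the rate moves from v₀ toward v∞ as

v(t) = v∞ − (v∞ − v₀)exp(−kt).

Add substrate at time p and collect for a duration T. Integrating from p to p + T and dividing by T shows that the fraction of the full increase captured is

F = 1 − exp(−kp)[1 − exp(−kT)]/(kT).

For a purely illustrative half-time of 25 minutes and T = 10 minutes, F is about 0.13 when p = 0 and about 0.97 when p = 120 minutes. The wait dominates the result.

Therefore, incubate the complex with and without putrescine for two hours at 37°C, start with warm substrate at unchanged putrescine concentration, and certify the ratio of blank-corrected rates.

The true k is unknown, so fit it using waits of 0, 30, 60, 120 and 180 minutes. Waiting 3/k gives 95% of the increase. Basal activity is reportedly unaffected, but verify this, because a shrinking denominator exaggerates stimulation.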